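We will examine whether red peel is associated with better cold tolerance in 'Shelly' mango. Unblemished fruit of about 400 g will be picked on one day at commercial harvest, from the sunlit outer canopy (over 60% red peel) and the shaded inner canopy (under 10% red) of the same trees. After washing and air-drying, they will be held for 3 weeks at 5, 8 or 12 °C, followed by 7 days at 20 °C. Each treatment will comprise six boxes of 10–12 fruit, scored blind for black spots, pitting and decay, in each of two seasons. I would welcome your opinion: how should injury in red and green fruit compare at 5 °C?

Let's start with what 5 °C does to a mango. It is well below the usual safe storage temperature of about 12 °C, and three weeks is long enough to damage membranes and cause oxidative stress. We should see black spots and pitting, with decay following during the week at 20 °C. Sun-exposed red peel has accumulated anthocyanins and flavonols, along with other antioxidant defences, so we have good reason to expect it to cope better.

Could ripeness produce the difference instead? Outer and inner fruit can mature at different rates, and riper mangoes generally tolerate chilling better. To account for a substantial gap in injury, though, the groups would need to enter storage at distinctly different stages. Here they come from the same trees on the same day, at similar size and commercial maturity. The red blush mainly records light exposure and says little about ripeness. We might get a modest difference in dry matter, but it is unlikely to dominate. Firmness, soluble solids and flesh colour at harvest would let us confirm that.

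We should also ask whether red peel simply hides spots, since scorers cannot be blind to colour. It might conceal a few faint marks, but pits and decay remain visible on either background, so it would hardly create a difference across all three measures.

So at 5 °C we expect red fruit to show clearly less black spotting and pitting than green fruit, and probably less decay after shelf life, although they will not be free of injury. The gap should narrow at 8 °C, with little chilling injury in either group at 12 °C. That would support the association we set out to test. Whether the pigments themselves provide the protection is a separate question, because sunlight also changes the cuticle and other defences.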